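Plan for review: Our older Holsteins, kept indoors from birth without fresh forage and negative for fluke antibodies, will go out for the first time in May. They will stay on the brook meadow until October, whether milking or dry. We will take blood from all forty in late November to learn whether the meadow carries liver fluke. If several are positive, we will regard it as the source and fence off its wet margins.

Fluke antibodies in an old cow can reflect this summer's grazing or an infection picked up years ago, probably one that survived untreated from her heifer days. That makes it unsafe to blame the current field when cows have grazed elsewhere before. These cows, however, have no earlier exposure, will go out seronegative and will graze only one meadow. Any that turn positive will have been infected there, whatever their age. Late November also allows time for antibodies to appear. Go ahead as written, and direct control at the meadow if you find positives.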